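A fly neurobiologist would naturally assume that a fixed neuron with intact branches has kept its finer parts too. Yet certain clock neurons lose their thinnest protrusions during fixation, probably because slender membranes are hard to stabilise, so counts come out low.

Nerve terminals isolated from mouse brain suffer the opposite error. Formaldehyde clumps them in suspension, probably through reactions that outlast quenching, and they appear too big. Either way, preservation has edited the thing being measured.

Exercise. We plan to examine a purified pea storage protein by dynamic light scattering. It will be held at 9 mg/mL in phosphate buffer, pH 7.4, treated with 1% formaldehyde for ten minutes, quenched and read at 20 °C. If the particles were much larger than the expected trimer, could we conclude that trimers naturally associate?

Solution. The claim rests on one processed sample, and immobilising things can create arrangements they never had. The trimers match the suspended terminals, being free to meet and stick, so suspect inflated size. The fly case supplies the control, which is unfixed material. Without it, natural association cannot be claimed.

Formaldehyde at 1% can aggregate purified proteins within ten minutes, though this protein needs its own test. Compare untreated protein with an aliquot given fresh 1 mM BS³ for 30 minutes and quenched with 20-50 mM Tris, pH 8. Other proteins keep their X-ray scattering profiles for up to an hour in 1-10 mM BS³, or roughly 20 minutes in 0.1% formaldehyde. If large particles appear only with formaldehyde, attribute them to fixation, and adopt BS³ provided it matches the untreated sizes.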